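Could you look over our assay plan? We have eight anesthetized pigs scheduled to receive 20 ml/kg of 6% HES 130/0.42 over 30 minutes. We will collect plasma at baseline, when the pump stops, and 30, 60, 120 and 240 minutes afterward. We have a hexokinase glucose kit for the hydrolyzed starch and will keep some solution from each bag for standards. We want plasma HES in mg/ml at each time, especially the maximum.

Measure total glucose with o-toluidine and use it for every reported concentration, including the sample taken when the pump stops.

Your hexokinase kit misses glucose units that carry hydroxyethyl groups. Bag standards allow for this only while the degree of substitution (DS) stays unchanged. In the pig it rises, probably because lightly substituted starch is broken down and removed first. Your first post-infusion sample follows half an hour of that processing, by which time most of the rise has occurred.

Here is how I would run it.

1. Digest the plasma in hot alkali, precipitate the HES with ethanol, hydrolyze it in acid and neutralize. Treat the bag standards identically.
2. Split each hydrolysate between hexokinase and o-toluidine. Use glucose standards to obtain unsubstituted glucose, U, and total glucose, T, and use the bag standards to obtain HES concentrations.
3. Confirm that U/T for the bag is near 0.58, as expected for a starting substitution, DS₀, of 0.42.
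4. Spike ice-cold baseline plasma with bag solution and process it immediately. The two HES results should agree here. Never use the pump-stop sample as this control or to adjust one assay to the other.
5. Calculate DS = 1 − U/T for every sample. The o-toluidine to hexokinase concentration ratio is (1 − DS₀)/(1 − DS), so a DS of 0.52 would give 1.21. This uses the same readings and is not independent confirmation.
6. Test the change from bag to first sample separately from the drift afterward. Add draws at 10 and 20 minutes into the infusion if you want to see the onset.

Expect o-toluidine to run about 15–30% higher at both the maximum and 240 minutes. If the spikes agree, such a gap supports a real change in the polymer. The evidence for that range is narrow, so do not use it as a correction factor.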